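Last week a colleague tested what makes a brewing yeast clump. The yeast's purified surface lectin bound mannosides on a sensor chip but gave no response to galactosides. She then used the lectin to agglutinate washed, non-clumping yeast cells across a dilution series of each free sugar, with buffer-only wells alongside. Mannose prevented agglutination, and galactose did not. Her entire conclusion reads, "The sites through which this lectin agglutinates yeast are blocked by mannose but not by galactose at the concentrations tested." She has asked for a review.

The conclusion is sound, and she can report it as written.

This pairing of assays does deserve a second look when someone uses it to declare that a protein cannot bind a sugar. Sugars on a chip are usually attached through the anomeric carbon, which keeps them out of pockets that bury that position. Inhibition reveals only what happens at the sites gripping the cells. A separate pocket could therefore bind free galactose well and appear in neither experiment. Had she claimed negligible affinity, or wanted an inert sugar for a protein stability assay, I would have requested calorimetry with free galactose.

Her sentence, however, is confined to the sites that agglutinate yeast. Those are exactly the sites her inhibition assay examines, and binding elsewhere would leave the statement true. Further binding experiments would not change it.

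She should finish in the ordinary way, giving the lectin concentration, the lowest mannose concentration that prevented agglutination and the highest galactose concentration tested. The chip result should be reported as applying to immobilised glycosides.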